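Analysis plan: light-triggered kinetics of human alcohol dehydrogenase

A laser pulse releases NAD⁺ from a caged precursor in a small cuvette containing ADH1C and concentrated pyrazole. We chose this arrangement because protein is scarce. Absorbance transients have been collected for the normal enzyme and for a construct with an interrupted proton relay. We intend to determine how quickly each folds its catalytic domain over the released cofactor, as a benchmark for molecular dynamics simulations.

A quick reading could hand the simulators a closing rate that is too low by tenfold or more. Bound pyrazole must shed a proton and bond to NAD⁺, and the interrupted relay may slow this first-order process. Neither a sharper flash nor more pyrazole shortens it.

1. Switch detection to tryptophan emission at 320–340 nm, exciting at 295 nm, with controls for flash and cage artifacts.
2. Record both proteins with pyrazole, with trifluoroethanol, which forms no adduct, and with the already ionized caprate. Vary trap and released NAD⁺, and confirm that uncaging outpaces the transients.
3. Compare saturating rates. This is the deciding step, because motion that occurs before trap binding cannot depend on trap identity. A deficit peculiar to pyrazole implicates its chemistry, whereas matching rates justify the existing assay.
4. Fit the quickest trap's transients together by integrating the rate equations, allowing each species its own fluorescence.

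The closing and reopening constants will be supplied as provisional, model-dependent values. The approach is thinly tested, and even the quickest trap may contribute some delay.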